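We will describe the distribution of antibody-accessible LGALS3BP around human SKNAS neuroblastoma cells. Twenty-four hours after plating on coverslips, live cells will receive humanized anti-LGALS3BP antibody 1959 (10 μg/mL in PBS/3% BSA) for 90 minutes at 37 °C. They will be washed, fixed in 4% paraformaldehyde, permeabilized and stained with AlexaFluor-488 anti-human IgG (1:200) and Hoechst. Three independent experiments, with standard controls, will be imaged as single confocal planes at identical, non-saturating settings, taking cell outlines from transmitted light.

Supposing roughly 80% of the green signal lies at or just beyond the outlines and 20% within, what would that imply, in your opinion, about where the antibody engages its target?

The first thing to consider is whether the green signal represents LGALS3BP, since either antibody could stick nonspecifically and live cells can take up IgG by pinocytosis. To change the reading, background would have to supply much of the peripheral signal. That is unlikely with 10 μg/mL antibody in a 3,000-fold mass excess of BSA, followed by washing, on cells not expected to carry appreciable Fcγ receptors. The secondary arrives after fixation, so it cannot be actively taken up, and your isotype and secondary-only controls would reveal sticking. Pinocytosis of the primary would mainly add to the inner 20%.

Ninety minutes at 37 °C also allows bound antibody to be internalized and degraded, which could understate uptake. However, you permeabilize before adding the secondary, so endosomal antibody should be visible. Hiding a dominant internal pool would require most of it to be destroyed very soon after entry, whereas substantial uptake over this period should leave conspicuous puncta.

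Finally, transmitted-light outlines and single planes locate the membrane only approximately. Signal above or below a thin cell edge can appear internal, while vesicles just beneath the membrane can appear peripheral. This blurs the exact split, but is unlikely to turn a mainly cytoplasmic distribution into a rim extending beyond the cell.

I would take the result to mean that 1959 engages its target mainly outside the cell, at the surface or in adjacent pericellular material, as expected for a secreted protein that binds matrix and surface partners. Little antibody accumulates inside within 90 minutes, and the 20% could be a mixture of modest uptake and optical overlap. The images would not distinguish membrane binding from binding to nearby matrix or vesicles, and they describe the accessible target retained after washing, leaving soluble LGALS3BP and the pool within the secretory pathway unmeasured.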